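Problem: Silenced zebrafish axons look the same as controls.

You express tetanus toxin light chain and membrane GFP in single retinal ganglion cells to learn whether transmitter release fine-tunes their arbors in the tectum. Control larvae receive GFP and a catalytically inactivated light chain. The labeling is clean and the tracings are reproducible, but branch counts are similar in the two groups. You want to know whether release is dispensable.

Each count reflects the cell's normal growth plus whatever its construct does. Subtracting one group from the other removes any effect the constructs share, so similar counts can mean that neither changed branching or that both did. In flies, the inactivated light chain IMPTNT-V can slightly alter branching and may retain some activity. That evidence comes from one cell type, so test your fish construct directly.

Remedy: Repeat the experiment with a third group expressing GFP alone, matched for promoter, background and age. Call the mean counts R (GFP alone), I (inactivated) and T (active). Calculate three differences with confidence intervals:

- T − R gives the total change.
- I − R gives the control's own effect.
- T − I gives the extra effect of active toxin.

Accept the control as neutral only if the I − R interval excludes shifts that would matter. If I falls between R and T, your original comparison may have understated the effect. If both shift equally, residual activity and nonspecific effects both remain possible. Confirm that GFP brightness does not explain any difference.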